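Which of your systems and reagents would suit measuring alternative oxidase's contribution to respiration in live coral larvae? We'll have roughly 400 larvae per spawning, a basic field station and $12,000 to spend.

I don't sell equipment, but I'd choose a PreSens SDR SensorDish reader with a Loligo Systems 24-well glass microplate, using 80 µl wells. It's compact, runs from a laptop and suits small numbers of larvae. Get a quote including software and seals, as it could take most of your budget. A PyroScience FireSting with small sensor vials is a good, usually cheaper alternative if four channels are enough. Reserve about $2,000 for temperature control, reagents and backup power.

For inhibitors, buy SHAM, with n-propyl gallate as a cross-check, and antimycin A to block the cytochrome pathway without taking cyanide into the field. Pilot roughly 0.1 to 1 mM SHAM, 50 to 200 µM propyl gallate and 1 to 10 µM antimycin.

Start with five to ten larvae per well, in darkness, in 0.2 µm filtered seawater. Six wells each of solvent, SHAM, antimycin and both inhibitors need at most 240 larvae, leaving the rest for pilots. Split these over two runs to fit larva-free blanks for every treatment.

Respiration that survives antimycin but is blocked by SHAM estimates alternative oxidase capacity, so make that your main measure. Solvent minus SHAM is an unreliable guide to its normal contribution, because electrons can switch pathways and high SHAM doses can even raise oxygen uptake in intact, unstressed animals. That rise may not occur in your larvae at these doses, so check for it in the pilot. Practise bubble-free sealing with Artemia nauplii before spawning night.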